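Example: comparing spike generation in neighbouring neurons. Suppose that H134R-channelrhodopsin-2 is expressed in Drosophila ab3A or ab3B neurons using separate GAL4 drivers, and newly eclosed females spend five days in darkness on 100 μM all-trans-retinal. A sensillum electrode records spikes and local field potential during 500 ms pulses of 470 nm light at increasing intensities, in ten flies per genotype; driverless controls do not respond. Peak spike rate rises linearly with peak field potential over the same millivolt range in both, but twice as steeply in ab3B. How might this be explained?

The field potential mainly reflects the current that the activated neuron draws through the resistance of the sensillum. Since ab3A and ab3B share the same lymph and supporting cells, equal field potentials imply roughly equal currents. The slope therefore approximates spikes gained per unit of inward current.

Separate drivers could easily produce different amounts of functional channelrhodopsin. That would change the light needed to reach a given current, and would confound a plot of firing against intensity. Here, however, extra channels raise both field potential and firing, moving a neuron along its curve. The responses are also linear over the same millivolt range, so the drivers are not simply sampling different parts of a saturating relationship. To explain the result, channel placement would have to differ enough for one neuron to hide about half its effective current from the electrode. That is possible, but there is no particular reason to expect it with the same protein in both cells.

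The more important consideration is that equal current need not produce equal membrane depolarisation. The A neuron, which gives the larger extracellular spikes, is the larger cell. With similar membrane properties, the smaller B neuron has a higher input resistance, so the same current depolarises it further. Roughly twice the input resistance would account for the slopes with identical spike-generating machinery, and a difference of that order is plausible for these unequal neighbours.

The likeliest explanation is thus a real difference between the neurons: ab3B converts current into spikes about twice as effectively, largely because it is smaller and has a higher input resistance. Differences in voltage-gated channels could contribute, but the data do not require them, and separating the two would take intracellular measurements. Lowering retinal provides a simple check on expression, since it should shift light sensitivity while leaving each slope essentially unchanged.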